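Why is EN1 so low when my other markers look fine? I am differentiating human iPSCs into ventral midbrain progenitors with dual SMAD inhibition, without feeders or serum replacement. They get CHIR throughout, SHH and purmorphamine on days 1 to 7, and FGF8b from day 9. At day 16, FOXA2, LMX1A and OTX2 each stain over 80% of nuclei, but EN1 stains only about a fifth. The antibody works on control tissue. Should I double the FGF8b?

**Best answer:** First try leaving the purmorphamine in until day 16. FOXA2, LMX1A and OTX2 become widespread before midbrain identity is complete, so they can look excellent in cells that still need Hedgehog stimulation. Continuing the agonist can markedly raise the EN1-positive fraction while those three percentages stay flat. Changing FGF8 alone may well leave you where you are.

Split each starting culture into two arms, one losing purmorphamine on day 7 and one keeping it. Match everything else, including SHH exposure and fixation day, and do this in at least three differentiations. Count EN1/LMX1A double-positive cells among all nuclei, since qPCR can rise without more cells turning positive. Keep whichever schedule consistently scores highest while preserving FOXA2 and OTX2.

If you want a full recipe to build that comparison on, use this one.

1. On day 0, start 100 nM LDN193189, 10 µM SB431542 and about 0.8 µM CHIR99021 in Neurobasal with B27. Titrate CHIR until OTX2 transcripts dip modestly without GBX2 induction.
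2. On day 1, add 2 µM purmorphamine and 100 ng/mL SHH, and keep both to the end. Adding them on day 0 can cost you LMX1A or consistency.
3. Remove SB431542 on day 5.
4. Give 100 ng/mL FGF8b from day 9 and 7 µM CHIR from day 11, both until day 16.

Once duration is settled, tune harvest day and the CHIR boost separately. EN1 also marks anterior hindbrain, so confirm OTX2 co-expression and low GBX2 and KROX20. After maturation, check that TH-positive neurons retain EN1 and FOXA2.

Do keep the short arm as a control. The evidence for this effect is limited, its mechanism is untested, and the gain may depend on the accompanying SHH, FGF8 and CHIR.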